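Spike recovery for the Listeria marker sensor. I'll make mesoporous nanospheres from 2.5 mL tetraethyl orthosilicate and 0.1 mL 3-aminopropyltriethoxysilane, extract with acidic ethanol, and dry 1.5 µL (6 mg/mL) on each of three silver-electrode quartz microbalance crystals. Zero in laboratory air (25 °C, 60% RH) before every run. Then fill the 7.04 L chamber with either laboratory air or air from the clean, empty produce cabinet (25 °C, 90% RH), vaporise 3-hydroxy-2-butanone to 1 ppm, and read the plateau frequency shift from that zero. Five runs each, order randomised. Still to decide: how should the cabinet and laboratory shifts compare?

The crystal registers all adsorbed mass, and porous silica bearing amine and silanol groups takes up water readily. Going from 60% to 90% RH at 25 °C adds roughly 9,000 ppm of water vapour, against 1 ppm of marker, and may fill the mesopores by capillary condensation.

Cabinet runs should therefore show a much larger frequency drop, giving an apparent recovery far above 100%. Only these runs include a humidity step after zeroing, so randomisation and replication will not remove the bias. I'll instead let the crystals plateau in unspiked cabinet air, zero there, and then spike. Water may also alter sensitivity to the marker, so if recovery still differs, I'll calibrate at 90% RH.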